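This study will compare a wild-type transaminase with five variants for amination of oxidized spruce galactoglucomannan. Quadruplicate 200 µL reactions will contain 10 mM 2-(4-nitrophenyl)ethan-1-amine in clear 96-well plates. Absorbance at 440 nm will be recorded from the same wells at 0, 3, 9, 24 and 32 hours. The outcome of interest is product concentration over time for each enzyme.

This donor's red precipitate is quantifiable as a transparent layer on adhesive, whereas its opaque suspension is only semi-quantitative. Plates will therefore be closed with optically clear adhesive film and shaken inverted, with liquid contacting the film. They will be turned upright for each measurement and read through the original seal, without resuspension. Readings taken after any seal replacement will be excluded, because the accumulated deposit will have been lost. Concentrations up to 1.0 mM will be derived from blank-corrected absorbance using identically handled, fully reacted pyruvate standards.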